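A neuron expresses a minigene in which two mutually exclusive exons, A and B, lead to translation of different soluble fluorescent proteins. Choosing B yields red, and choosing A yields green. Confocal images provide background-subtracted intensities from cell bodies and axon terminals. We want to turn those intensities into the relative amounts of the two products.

Let q be the local B:A product ratio and k the relative detection efficiency of red. Then red/green is R1 = kq. A second construct with exchanged colors gives green/red as R2 = q/k. Therefore q = sqrt(R1 × R2) and k = sqrt(R1/R2).

Solve separately for each compartment, because diffusion does not guarantee uniform q. Fly motor terminals can favor the dominant exon more than somata, though evidence covers one gene. Between compartments, changing q moves R1 and R2 together, whereas a color artifact moves them oppositely. Compare cells only within matching compartments.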